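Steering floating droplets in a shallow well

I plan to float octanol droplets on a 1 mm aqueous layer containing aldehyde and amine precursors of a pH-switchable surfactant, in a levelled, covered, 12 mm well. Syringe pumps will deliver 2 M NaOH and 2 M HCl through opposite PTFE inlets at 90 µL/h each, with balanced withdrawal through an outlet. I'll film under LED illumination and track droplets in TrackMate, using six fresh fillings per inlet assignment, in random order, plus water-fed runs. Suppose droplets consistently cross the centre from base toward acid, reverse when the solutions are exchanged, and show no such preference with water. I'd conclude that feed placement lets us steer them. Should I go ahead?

A droplet in this well sits on a small and rapidly changing bath. The layer holds roughly 110 µL, so the combined feeds replace one volume in about 40 minutes. Precursors will wash out, salt will accumulate, and the surfactant, presumably an imine, will form in basic regions and break down in acidic ones. Octanol will also take up some precursor and slowly dissolve. The response could therefore fade during a run, but fresh fillings reset these conditions, and fading would tend to hide a directional preference rather than create one.

The droplet also feels forces unrelated to the surfactant switch. Both feeds are denser than water and will tend to spread along the floor, driving return flow above. Neutralisation releases roughly 3 mW, which could add convection and thermal surface tension gradients. Water feeds reproduce neither effect, so the experiment cannot show that surfactant chemistry causes the motion. However, the proposed conclusion concerns only feed placement, and a droplet carried by a feed-driven current has still been steered.

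The more threatening alternatives are those fixed to the apparatus. Tilt, the wall meniscus, unequal pumping or suction toward the outlet could each move droplets consistently. Those biases would keep their direction when the solutions were exchanged and should also appear with water. A meniscus could trap droplets at the wall or centre, but would not explain crossings that reverse with the feeds. The cover and LED lighting limit draughts, evaporation and lamp heating, while random ordering guards against gradual drift.

I would go ahead as planned. If droplets cross, reverse and lose their preference with water as described, I am fairly confident that feed placement steers them under these conditions, with little risk that a fixed bias in the apparatus explains the result.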